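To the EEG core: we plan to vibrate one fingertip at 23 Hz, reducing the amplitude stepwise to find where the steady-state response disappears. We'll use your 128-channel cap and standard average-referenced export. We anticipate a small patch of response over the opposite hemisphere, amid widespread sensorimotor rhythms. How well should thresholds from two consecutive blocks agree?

Your target is a small patch within a larger field of activity, and your zero comes from the entire array. A distant baseline cancels little regional fluctuation, whereas a close one can cancel much of it at the price of some signal. Here, surviving sensorimotor rhythms could hide different weak steps in each block. We'd suspect high, scattered thresholds, which you might blame on wandering attention.

In vision, grating responses focused at Oz can yield higher z-scores and more reliable contrast and orientation thresholds when referenced to five occipital electrodes, Oz included. That benefit may not carry over to a lateralized touch response, so we can't promise a figure.

Please pilot both references. After repairing bad channels and checking that your patch is compact, subtract the mean of its peak electrode and four neighbours. Compare z-scores, failed estimates and between-block intraclass correlations with our export, and choose on those, even if the microvolts fall.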